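Why should DNA survive a step designed to remove it? In RNA preparations from sputum, bacterial DNA probably escapes because the bacteria stay whole in a buffer that bursts human cells. Breaking them with beads first lets the removal column work.

A tadpole's notochord, the rod supporting its tail, stains well for RNA just after amputation but faintly once healing has sealed it. In each case, a treatment proven on open material disappoints on closed material.

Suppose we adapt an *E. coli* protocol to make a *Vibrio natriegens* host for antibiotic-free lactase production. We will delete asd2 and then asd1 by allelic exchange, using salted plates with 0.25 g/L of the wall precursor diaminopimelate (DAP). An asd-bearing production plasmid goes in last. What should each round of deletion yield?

This protocol also moves to material whose accessibility is unproven, and an agent left outside has no effect. *E. coli* resembles the cut tail or burst cell, while the new host may resemble the sealed ones. The first round should succeed, since the remaining enzyme supplies DAP internally. Expect the second to yield no mutants, mimicking an editing fault.

That expectation comes from experience with *V. natriegens*: DAP feeding seems ineffective, with poor uptake the unproven explanation. Breaking cells open is no option here, so move the production plasmid ahead of the second deletion. Give it constitutive asd1, reverse the deletions so that asd2 goes last, and exclude that deletion's homology arms from the plasmid. Double mutants should then arise without DAP. Confirm them by PCR and sequencing.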